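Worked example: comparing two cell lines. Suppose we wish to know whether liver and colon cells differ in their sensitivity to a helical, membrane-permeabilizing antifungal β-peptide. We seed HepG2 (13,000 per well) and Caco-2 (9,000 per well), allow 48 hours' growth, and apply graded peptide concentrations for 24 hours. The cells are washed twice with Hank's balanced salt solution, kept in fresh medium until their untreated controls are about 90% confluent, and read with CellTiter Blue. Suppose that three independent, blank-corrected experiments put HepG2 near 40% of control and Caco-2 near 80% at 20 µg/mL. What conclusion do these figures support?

CellTiter Blue measures resazurin reduction, which roughly tracks the number of metabolically active cells. Because each line is compared with its own untreated control, differences in seeding and baseline metabolism largely cancel. HepG2 has lost about 60% of its signal and Caco-2 about 20%.

We might ask whether the assay counts damaged cells that will die later. To erase the difference, about half of the apparently surviving Caco-2 cells would have to be doomed, with no comparable loss in HepG2. That is implausible here. Membrane permeabilization generally kills within minutes to hours, and the cells have had 24 hours of exposure followed by recovery in fresh medium, during which further death or arrest would also lower the signal. Delayed damage is therefore unlikely to alter the ranking.

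Provided the three experiments agree reasonably well, we conclude that HepG2 is more sensitive than Caco-2 under these conditions, retaining about half as much relative viability at 20 µg/mL. The half-inhibitory concentration lies below that dose for HepG2 and above it for Caco-2.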